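Anyone studying DNA repair would take a fading stain for breaks to mean that the breaks are mending. I've been reading that in mouse eggs recovering without microtubules, the TUNEL stain fades while damage remains. The chromosomes lose their organisation, which probably shuts out the labelling enzyme.

Malaria parasites in mosquito guts can similarly vanish from view after aldehyde fixation, probably because the surface feature that one antibody recognises has changed shape. The chemistry differs, but each time a target that has become hard to label passes for one that has gone.

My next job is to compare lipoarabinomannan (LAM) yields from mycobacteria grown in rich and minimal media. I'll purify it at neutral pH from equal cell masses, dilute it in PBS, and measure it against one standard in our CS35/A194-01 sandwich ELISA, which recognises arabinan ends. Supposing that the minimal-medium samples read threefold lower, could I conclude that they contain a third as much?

I'd be making the same leap. My antibodies correspond to the stain, the arabinan ends to the breaks, and succinate esters on those ends to whatever prevents labelling. I don't know whether medium changes succinylation. If it does, the more decorated LAM should read lower, and I'd report a change in decoration as a fall in yield.

There is room for an error that large. Mild alkaline deacylation makes purified LAM saturate this sandwich at roughly an eighth to a tenth of the native concentration, probably by uncovering ends.

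So I'll split every sample and the standard. Half gets 0.25 N NaOH, starting with two hours at 37 °C, followed by neutralisation. Half gets premixed acid and base. I'll desalt both and check carbohydrate recovery. I'll keep antibody capture, where losing the anchor lipids has no net cost, whereas direct coating would suffer. A gap that closes would point to masking. I'll claim lower yield only if it survives treatment and the carbohydrate measurements agree.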